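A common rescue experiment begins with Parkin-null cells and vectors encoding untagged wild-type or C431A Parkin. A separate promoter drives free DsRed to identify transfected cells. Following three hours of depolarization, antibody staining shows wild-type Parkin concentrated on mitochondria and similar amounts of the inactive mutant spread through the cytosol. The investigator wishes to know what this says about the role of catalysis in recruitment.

Docking sites are scarce until Parkin deposits ubiquitin for PINK1 to phosphorylate, so inactive Parkin normally accumulates poorly. Fusion to a self-associating partner, even dimeric GST, can bypass this feedback and concentrate the mutant through phospho-ubiquitin binding. Here, however, Parkin is untagged. DsRed forms tetramers, but it is a separate protein and cannot link Parkin molecules. The ordinary interpretation therefore applies. Count the red cells with mitochondrial Parkin for each construct, compare them with vehicle controls, and report that catalysis is needed for strong recruitment under these conditions.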